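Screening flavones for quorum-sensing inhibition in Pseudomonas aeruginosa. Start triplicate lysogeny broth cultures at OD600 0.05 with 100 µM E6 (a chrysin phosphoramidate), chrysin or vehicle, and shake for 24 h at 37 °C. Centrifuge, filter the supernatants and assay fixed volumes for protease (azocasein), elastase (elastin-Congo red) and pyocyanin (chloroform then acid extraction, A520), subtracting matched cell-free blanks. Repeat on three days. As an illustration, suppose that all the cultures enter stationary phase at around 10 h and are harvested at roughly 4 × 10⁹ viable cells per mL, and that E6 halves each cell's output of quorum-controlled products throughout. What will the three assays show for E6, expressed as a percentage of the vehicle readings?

These assays were developed for Pseudomonas culture supernatants, which is the material used here. Comparing fixed volumes relies on the cultures having contained similar numbers of cells for similar times, and on nothing else in the supernatant changing the colour or the enzyme activity.

The first concern is that E6 could kill cells or slow growth, lowering all three readings without affecting quorum sensing. To explain a halving, it would have to remove about half the producing population or substantially shorten the production period. Here, all cultures reach stationary phase at around 10 h and finish at roughly 4 × 10⁹ viable cells per mL. These products accumulate mainly from late exponential phase onwards, so both population and production time are matched.

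The second concern is compound carried into the assays. Chrysin derivatives absorb mainly in the ultraviolet, with little absorbance at the wavelengths used, and matched blanks remove residual colour. The flavone should also largely stay behind when pyocyanin moves from chloroform into acid. Blanks would not correct direct inhibition of elastase, a zinc enzyme that certain phosphoramidates inhibit. However, those inhibitors pair an anionic zinc-binding group with a peptide-like portion that fits the active site, and a phosphoramidate on a flavone does not imply either feature. With further dilution into assay buffer, a large effect is unlikely. Adding E6 to vehicle supernatant would readily confirm this.

Protease, elastase and pyocyanin should therefore each read about 50% of vehicle after blank subtraction, provided the enzyme assays are within their linear ranges. Equal numbers of cells making half as much over the same period give half the concentration, and normalising to viable count would leave that result essentially unchanged.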